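Living tissue reacts to being prepared, and the reaction can pass for its ordinary behaviour. When bacteria are used to deliver reporter genes into cotton seedlings, the strains giving most signal, for unknown reasons, also provoke most wound-responsive transcription. A promoter's apparent everyday activity may therefore belong to an injured plant. Any preparation that disturbs live cells invites this confusion.

**Exercise.**

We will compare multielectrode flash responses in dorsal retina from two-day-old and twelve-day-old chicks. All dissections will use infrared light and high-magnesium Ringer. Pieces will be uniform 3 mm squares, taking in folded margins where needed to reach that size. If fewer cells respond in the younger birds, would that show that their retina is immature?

**Solution.** Both groups are cut alive just before testing, so the readings may include a reaction to injury. The dissection matches the inoculation, but here activity would fall. Chick retina is prone to spreading depression, a moving wave of depolarisation that can quieten an entire piece. If the younger pieces suffer more waves, damage will be read as immaturity.

Corners tend to trigger these waves despite high magnesium, according to bench observation. Drop the fixed square. At both ages, choose retina that has never folded and cut a rounded piece, 2–3 mm across or smaller if folds demand it. Compare ages only after confirming that repeated flashes give stable responses.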